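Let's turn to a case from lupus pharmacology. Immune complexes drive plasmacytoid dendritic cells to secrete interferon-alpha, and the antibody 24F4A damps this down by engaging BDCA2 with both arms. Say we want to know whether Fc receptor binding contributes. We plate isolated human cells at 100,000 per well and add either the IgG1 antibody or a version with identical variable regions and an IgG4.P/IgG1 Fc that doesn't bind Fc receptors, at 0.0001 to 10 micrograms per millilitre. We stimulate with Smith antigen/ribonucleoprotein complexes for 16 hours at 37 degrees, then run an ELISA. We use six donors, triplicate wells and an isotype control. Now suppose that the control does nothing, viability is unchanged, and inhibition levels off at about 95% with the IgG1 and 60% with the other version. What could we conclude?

We first need the two antibodies to engage BDCA2 in the same way. An IgG4-derived molecule might give us pause, because natural IgG4 can swap half-molecules and end up with only one arm for its target. However, the P denotes a serine-to-proline hinge substitution that suppresses this exchange, so both versions should remain bivalent, with identical binding sites.

We are also comparing plateaus. A modest difference in affinity or active concentration would shift the curve sideways, and adding more antibody would close the gap, yet here the gap persists. Unchanged viability argues against cell killing, and the inactive isotype control shows that an Fc alone is insufficient. A plausible explanation is that antibody anchored to BDCA2 also engages CD32a, the Fc receptor these cells use to take up immune complexes.

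We can conclude that Fc receptor binding contributes to the inhibition. Engaging BDCA2 alone suppresses interferon-alpha by about 60%, and a functional Fc raises that to about 95%.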